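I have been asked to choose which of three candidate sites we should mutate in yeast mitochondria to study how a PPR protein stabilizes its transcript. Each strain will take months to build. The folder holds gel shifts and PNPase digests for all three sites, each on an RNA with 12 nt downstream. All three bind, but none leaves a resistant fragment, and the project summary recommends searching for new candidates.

I cannot discard any site yet. Each RNA offered PNPase a tail from which it could have ploughed through the bound protein. Before choosing a strain, I will repeat the digests with RNAs ending 0–1 nt beyond each site and compare intact RNA with protein-only lanes. Sites protected by our protein, but not by BSA, will get priority for testing in cells. Any mapping will use separate tailed RNAs and Dis3. This tail effect has limited, mixed support across labs, so I will check it by including the original substrates.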